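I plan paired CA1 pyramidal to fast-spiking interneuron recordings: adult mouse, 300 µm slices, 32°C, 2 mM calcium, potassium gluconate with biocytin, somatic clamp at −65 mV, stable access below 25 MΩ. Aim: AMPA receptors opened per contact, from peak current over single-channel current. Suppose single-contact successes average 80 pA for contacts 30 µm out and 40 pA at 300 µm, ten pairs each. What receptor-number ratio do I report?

Imagine you report twice as many receptors at proximal contacts and it proves wrong, although access stayed stable throughout. The step your checks could not see lies between the synapse and the soma. Dividing by single-channel current assumes that all the synaptic current reaches your pipette and that the contact stays at −65 mV. Access resistance tells you about neither.

Fast-spiking interneurons have thin dendrites and very brief AMPA currents, which makes that loss severe. For a rough estimate, take a 1 µm dendrite, an axial resistivity of 150 Ω·cm and a capacitance of 1 µF/cm². At the 200–500 Hz frequencies that shape the peak, the length constant is only about 100–160 µm. Your distal contacts are 270 µm farther out, so the twofold attenuation needed to explain your entire difference is easily reached, and more is plausible. The poorly clamped distal membrane also depolarises during the event, reducing the current through each channel.

Series resistance adds a further distortion. Even a stable 20 MΩ, charging a few tens of picofarads, filters on the timescale of these currents. It blunts the sharper proximal events more, so it partly hides the distance effect while lowering both absolute counts. Biocytin tells you where each contact is, but corrects none of this by itself.

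You should report a 2:1 proximal-to-distal ratio of somatic peak current, and no receptor-number ratio from these peaks alone. The likeliest reading is that distal contacts open at least as many receptors as proximal ones, and possibly more. To get a number, reconstruct each filled cell, build a cable model that includes the pipette, and fit the conductance at the identified contact to the recorded waveform. Then divide by single-channel conductance. Slower distal rise times and a charge ratio closer to one would support filtering, although charge is somewhat attenuated too.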